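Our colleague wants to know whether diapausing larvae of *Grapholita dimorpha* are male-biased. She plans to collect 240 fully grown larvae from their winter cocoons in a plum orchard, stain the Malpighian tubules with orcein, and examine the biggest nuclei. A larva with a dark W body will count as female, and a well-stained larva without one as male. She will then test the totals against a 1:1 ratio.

The weak step is counting every negative as male, since any missed female adds to the very bias she is looking for. In fifth-instar *Lobesia botrana* females, the body is tiny, and some large nuclei show none. Transcriptionally active stretches of the W might keep its copies from gathering into one large body, or a minute body might simply escape notice. Her own genus offers no safe guide: late *G. molesta* larvae have a relatively small body, whereas *G. funebrana* keeps a large one.

Before the survey, she should identify about 20 females and 20 males by their gonads, using diapausing larvae. She should fix their tubules briefly in Carnoy fixative, stain with 1.5% lactic acetic orcein, and score about 30 nuclei per larva on coded slides. Younger larvae may show a clearer body, but they cannot give the sex ratio in diapause.

If the sexes separate cleanly, she can run the survey as planned. If they overlap, she should drop the tubule calls and try sexing all 240 by testes or ovaries.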